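How can tidying data erase the thing you hoped to find? Geneticists comparing genomes often keep only positions that were read successfully in nearly every individual. But positions that vary are the likeliest to fail, so the filter strips out real differences and the population looks too uniform. Any rule for keeping material can distort a measurement if it is linked to what is being measured.

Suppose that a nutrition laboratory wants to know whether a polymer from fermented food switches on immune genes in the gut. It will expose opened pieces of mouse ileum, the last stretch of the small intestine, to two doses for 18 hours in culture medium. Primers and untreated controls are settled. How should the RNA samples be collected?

Collection is a filter too, and the obvious method, picking up the tissue, selects for firm attachment. Cells that loosen easily may behave quite unlike those that stay. Overnight, ileum sheds villi, the tiny fingers lining it. Like the variable genome positions, these are both readily lost and potentially the most informative part. They can carry the entire detectable response, so an active ingredient could appear inert.

Which part answers a new stimulus has to be tested, so take two RNA samples per well. Rinse the tissue and extract it alone. Then combine the rinse with the medium and spin down the villi, starting at about 500 × g for five minutes at 4 °C, and lyse them immediately. Villi can react more strongly on pieces bearing immune nodules called Peyer's patches, so compare treated and untreated pieces of the same type from the same mouse.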